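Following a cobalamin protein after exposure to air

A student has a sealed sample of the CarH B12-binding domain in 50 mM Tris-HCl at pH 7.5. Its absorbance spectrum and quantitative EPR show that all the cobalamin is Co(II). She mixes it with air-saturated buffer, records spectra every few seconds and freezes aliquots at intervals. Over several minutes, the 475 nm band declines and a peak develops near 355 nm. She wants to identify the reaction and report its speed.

The oxidation states of cobalamin have distinct spectra, so the starting and final bands identify the reaction being timed. Co(I) absorbs strongly near 388 nm, Co(II) near 475 nm, and the Co(III) product at 352–359 nm.

When the reaction is anaerobic loss of CarH-bound Co(I), Tris gives a shorter lifetime than phosphate, and the buffers must be compared before the timescale is credited to the protein. This sample begins entirely as Co(II). It contains no Co(I) to lose, so the usual analysis of air oxidation applies to the data as collected.

Take the moment of mixing as time zero and plot absorbance at 475 and 355 nm. Examine the frozen aliquots for a superoxo EPR signal, which is expected to precede Co(III). Where a trace is exponential, fit A(t) = A∞ + ΔA·exp(−kt) and calculate the half-life as ln(2)/k. If the intermediate produces a lag at 355 nm, fit two consecutive steps instead. Report the result as air oxidation of Co(II), stating the buffer, its concentration, pH, temperature and oxygen level.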